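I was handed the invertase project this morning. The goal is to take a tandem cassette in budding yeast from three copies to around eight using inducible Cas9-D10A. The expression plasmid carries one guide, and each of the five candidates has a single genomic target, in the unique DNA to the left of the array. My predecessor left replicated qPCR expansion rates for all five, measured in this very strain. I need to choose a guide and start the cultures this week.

Most people would simply take the guide with the highest measured rate. Is there any reason for me not to?

I would hesitate if I were nicking both flanks. Two strong nicks can give less than their combined solo gains, or even fail, so I would then match a strong guide with a moderate or weak one. But this plasmid expresses one guide, whose only target lies on the left. There is no second nick to interfere with it. The rates also come from the actual strain, so they already reflect each target's position.

I will therefore use the fastest guide. One nick is a sensible way to reach such a modest dosage. Dividing the five extra copies by its gain per generation gives me a rough induction length. I will run three cultures beside a no-guide control, count generations from the densities at each passage, and follow the mean by qPCR. Then I will isolate clones near eight copies, confirm their tandem structure with long reads, and keep the one with the best invertase activity.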